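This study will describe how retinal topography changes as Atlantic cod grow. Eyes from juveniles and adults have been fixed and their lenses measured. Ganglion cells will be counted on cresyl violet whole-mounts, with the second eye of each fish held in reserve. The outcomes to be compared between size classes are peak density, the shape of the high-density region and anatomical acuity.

Only mounts stained equally well along the central meridian and peripherally will enter the analysis. Thick vitreous can persist centrally and impair staining, fragmenting a streak and cutting its peak by half or more, which could mimic a growth effect. Plausible peripheral counts will therefore not qualify a slide. Pale regions will be coded as missing. Where they overlap the expected streak or peak, the reserve retina will be cleared of vitreous and substituted. Because patchiness alone does not establish an artefact, separate peaks recurring in clean, evenly stained mounts will stand.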